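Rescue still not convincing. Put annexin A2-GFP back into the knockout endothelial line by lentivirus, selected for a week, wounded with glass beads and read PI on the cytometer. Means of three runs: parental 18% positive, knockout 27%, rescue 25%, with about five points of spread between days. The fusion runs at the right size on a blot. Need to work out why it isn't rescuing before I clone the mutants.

I can't yet say that it isn't rescuing. The whole window is nine points, with five points of spread between days, so three runs could easily hide a half rescue. First I'll compare the lines within each day. Bead wounding varies a lot, so next time I'll include a fixable far-red 10 kDa dextran to track wounding, add PI after recovery, and score failures as a fraction of all wounded cells (dextran-positive or PI-positive). I'll also fix the bead mass and number of rocks, match confluence, keep the floaters, and run triplicates with a calcium-free control.

If the rescue really is weak, expression is my first suspect. A band of the right size doesn't tell me how many cells express it, or how much. I'll check GFP by flow in unwounded cells and blot beside parental with an annexin A2 antibody. If it's patchy or far from endogenous levels, I'll sort low, medium and high pools before wounding. Gating on GFP afterwards could fake a rescue, because cells that fail to reseal can leak the fusion.

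Next comes the tag. GFP can compromise function, particularly at the N terminus, where S100A10 binds. S100A10 is unstable without annexin A2, so I'll probe the same blot to see whether it has come back, and check that the fusion moves to wounds. The direct test is untagged A2 with a separate fluorescent marker, alongside empty vector taken through the same selection. If the line still carries Cas9 and the guide, the cDNA should be guide-resistant.

If untagged A2 at the right level also fails, the defect may be clonal or off-target, and I'll need an independent knockout or siRNA in the parental line to confirm it.

The GFP profile and blot come first, since they take only a day or two. The mutants can wait until wild type rescues reproducibly, and if beads stay too noisy to resolve partial effects, I'll switch to laser wounding with FM4-64.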